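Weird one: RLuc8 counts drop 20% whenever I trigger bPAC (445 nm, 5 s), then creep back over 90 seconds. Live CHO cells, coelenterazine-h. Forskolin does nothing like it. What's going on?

Most likely your pulse is suppressing the reporter directly. A few seconds of light near 440 nm can dim RLuc8/coelenterazine-h emission, with recovery within about two minutes. The substrate absorbs there and, once excited, may temporarily alter the enzyme, though that mechanism is unproven. The forskolin result argues against cAMP being responsible.

The quickest test is to give the same pulse to RLuc8 cells without bPAC. If they dip too, it's a light artifact. To check for substrate destruction, illuminate coelenterazine-h in cell-free medium, then compare it with a dark aliquot on unexposed cells. If only bPAC cells dip, try a catalytically inactive bPAC and forskolin plus 100 µM IBMX, since bPAC may raise cAMP further than forskolin alone.

The other possibility is a detector recovering from the flash, particularly a photomultiplier. Shutter it during stimulation, or flash an empty well and immediately read a shielded glowing one.

For the next run, try 0.5 to 1 second at 490 nm to spare the reporter. bPAC absorbs less there, so confirm activation and move to 470 to 480 nm if needed. Use HEPES-buffered HBSS, since riboflavin in culture medium promotes photo-oxidation, and normalize any remaining dip to identically illuminated cells lacking bPAC. If this is a BRET sensor, the channels can dim unequally and mimic a response, so exclude readings until that control's ratio recovers. For endpoint measurements, you can simply add substrate after the pulse.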